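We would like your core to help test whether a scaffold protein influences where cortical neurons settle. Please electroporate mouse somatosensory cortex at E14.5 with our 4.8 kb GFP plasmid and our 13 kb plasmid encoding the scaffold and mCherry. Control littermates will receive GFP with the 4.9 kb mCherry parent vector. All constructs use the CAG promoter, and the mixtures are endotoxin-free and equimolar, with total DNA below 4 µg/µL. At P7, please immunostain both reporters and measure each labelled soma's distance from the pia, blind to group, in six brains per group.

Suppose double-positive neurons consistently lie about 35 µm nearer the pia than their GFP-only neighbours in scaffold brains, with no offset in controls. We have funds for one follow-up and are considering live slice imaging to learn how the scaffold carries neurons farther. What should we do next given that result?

A consistent offset between neighbours, measured blind, is hard to blame on section angle or electroporation position. Your controls also show that mCherry itself does not shift cells, and the shared promoter and endotoxin-free DNA remove other obvious differences. I would believe the 35 µm. But does the scaffold move neurons, or does its plasmid mark neurons already destined to lie higher?

Cortex is built inside out, so a modest difference in birth date could produce that offset. Your two populations are defined by which plasmids each cell received, retained and expressed, and a 13 kb plasmid need not behave like one of 4.8 kb. Equimolar mixing equalises molecules in the ventricle, but does not equalise delivery to nuclei. In the controls, the plasmids are almost identical in size, so you would expect no offset whether or not size matters.

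The direction gives you some comfort. If the large plasmid simply arrived in fewer copies and was diluted out sooner, it would mark earlier-born, deeper neurons, the opposite of your result. However, if it depends more on nuclear envelope breakdown for entry, it would favour progenitors that keep dividing, while the small plasmid also labelled cells leaving the cycle. The GFP-only group would then be older and deeper, and double-positive cells would lie nearer the pia in every brain without the scaffold doing anything. Immunostaining helps with faint expression but cannot correct that selection. I cannot predict which bias would dominate.

Live imaging would inherit the same ambiguity, since neurons of different ages would be at different stages of migration. I would therefore spend the follow-up on repeating the P7 comparison, with littermates receiving either your scaffold plasmid or a 13 kb version that makes mCherry but no scaffold protein. If the offset persists with that version, it belongs to the plasmid. If it disappears while the scaffold reproduces it, you have good grounds to seek funding for imaging.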